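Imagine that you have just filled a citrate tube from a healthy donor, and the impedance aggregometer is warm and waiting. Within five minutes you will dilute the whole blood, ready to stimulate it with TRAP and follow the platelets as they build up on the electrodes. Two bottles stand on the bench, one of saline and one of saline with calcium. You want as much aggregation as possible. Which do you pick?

The usual choice is calcium, to replace what citrate bound, but that overlooks how fresh the blood is. At five minutes, the calcium mixture gives a TRAP response almost a third below what it reaches after resting. Ordinary saline is already giving all it will, and that appears to be more. So look at the clock first. Use plain 154 mM NaCl at five minutes, and include 3 mM CaCl₂ at 30–120 minutes. We have little evidence and no established mechanism, so test both bottles on several donors, fresh and rested.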